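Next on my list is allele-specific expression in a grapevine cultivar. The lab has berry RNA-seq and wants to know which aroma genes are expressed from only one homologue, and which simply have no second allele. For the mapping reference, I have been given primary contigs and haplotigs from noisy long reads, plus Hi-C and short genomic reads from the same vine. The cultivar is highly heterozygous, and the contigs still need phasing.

An allele missing from my reference cannot collect its RNA reads. FALCON-Phase could create that problem by dropping unaligned haplotig ends, so I will make placement report zero and full length as each placed haplotig's boundaries. Before counting expression, I will check with Merqury that both phases together lack hardly more heterozygous k-mers than the input did. I will identify allele pairs from unzip-style haplotigs aligned to phased primaries, because pseudohaplotypes can copy a hemizygous gene into both phases. Calling an allele absent will also require genomic depth and breakpoint-spanning reads.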